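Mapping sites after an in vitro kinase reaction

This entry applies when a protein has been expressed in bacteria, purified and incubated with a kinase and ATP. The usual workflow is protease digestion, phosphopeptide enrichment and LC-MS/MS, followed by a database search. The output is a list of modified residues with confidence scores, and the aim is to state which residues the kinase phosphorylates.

1. Prepare at least three substrate-plus-ATP controls and three complete reactions from one batch. Recombinant protein can give confidently scored sites without added kinase, and these appear too sporadically for one control to catch.

2. Spike in β-casein, then digest, enrich, measure and search all samples alike, so that traces are equally detectable. Inject controls first to limit carryover.

3. Count detections per site across all covering peptides. Extract peak areas from every run and normalise to the spike, because an unidentified peptide may still be present.

4. Assign only sites that rise reproducibly above controls, allowing for replicate scatter. Mark uncertain increases as possible targets and leave unchanged sites unassigned. List control results so readers can judge.

5. Confirm important residues with radiolabelled ATP and alanine mutants, since the label counts only new phosphate. Check coverage, since real targets can be missed.

6. Measure background for each preparation, as reports from different laboratories disagree. If replicated controls show no signal, assign reproducible sites directly to the kinase preparation.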